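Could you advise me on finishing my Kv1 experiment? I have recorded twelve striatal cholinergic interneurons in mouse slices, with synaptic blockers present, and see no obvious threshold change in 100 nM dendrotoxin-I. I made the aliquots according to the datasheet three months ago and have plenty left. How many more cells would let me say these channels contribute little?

Hold off on adding cells, because they would all share any weakness in your stock. Correctly frozen aliquots may lose potency within weeks. The four-week guideline is only a precaution from limited evidence, so check yours directly: on your rig, it should lower threshold in large deep cerebellar nuclear neurons. If it fails, start again with newly dissolved toxin.

In both cell types, use steady current to match interspike voltage to baseline, since depolarization can conceal a drop of only 1.5 to 4 mV. Until then, call your result inconclusive.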